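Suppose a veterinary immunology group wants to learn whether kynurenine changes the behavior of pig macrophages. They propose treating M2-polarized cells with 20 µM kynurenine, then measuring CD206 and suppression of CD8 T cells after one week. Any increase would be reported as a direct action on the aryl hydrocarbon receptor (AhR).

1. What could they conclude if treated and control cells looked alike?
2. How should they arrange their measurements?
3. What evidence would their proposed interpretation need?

**Answer 1.** The usual one-week endpoint cannot establish inactivity, because it may precede the response. Mouse M2 macrophages grown with GM-CSF barely respond to kynurenine by then, but gain CD206 and suppressive activity by days 9–10. Those cells must first metabolize it through kynurenine 3-monooxygenase (KMO) and kynureninase. The active molecule may be quinolinate or an intermediate such as 3-hydroxyanthranilate.

**Answer 2.** They should compare vehicle, kynurenine and equimolar quinolinate at days 6–7 and again at days 9–10, testing suppression with five T cells per macrophage. Pig cells need not keep the mouse timetable, so quinolinate accumulation in the medium should guide any further harvest.

**Answer 3.** The response would have to persist when conversion is demonstrably blocked. They should repeat all three treatments with the KMO inhibitor UPF648, checking viability and confirming that quinolinate falls in kynurenine-treated wells. Losing the kynurenine response while retaining the quinolinate response shows dependence on conversion. They should pursue direct AhR activation only if kynurenine still works under that block.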